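Does a wider bacterial halo always mean better swimming? Bile salts added to soft agar can make the gel less firm, which probably allows cells to travel farther with no change in motility. Filming them in liquid takes the gel out of the measurement.

Likewise, faster product formation needn't mean more active enzyme. While the cholesterol-processing enzyme ACAT is inhibited, its substrate collects nearby, and washout releases a burst that exaggerates recovery. Each assay takes some condition for granted, and each treatment changes that condition.

Try applying this to an exercise.

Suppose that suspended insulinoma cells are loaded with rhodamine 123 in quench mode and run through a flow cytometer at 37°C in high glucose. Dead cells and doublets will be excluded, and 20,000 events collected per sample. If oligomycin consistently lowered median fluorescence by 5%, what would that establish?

The solution begins with what is taken for granted. Corresponding to gel firmness and substrate supply is the brightness of quenched mitochondria. Only if it is constant does a fall mean that dye has left the cytosol. Since mitochondria give at least ten times more light, and the cytometer sums both sources, slight mitochondrial dimming would resemble strong hyperpolarization.

Oligomycin can cause such dimming in these cells under the microscope, so it must be suspected in suspension too. The result would establish only a loss of fluorescence, however many events were counted. Repeat the treatment on a microscope that resolves nuclei. Measure nuclear regions verified to exclude mitochondria throughout, track mitochondrial fluorescence separately, and check that 1 µM FCCP raises the nuclear trace. Real hyperpolarization should lower that trace, while dimming alone should leave it flat.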